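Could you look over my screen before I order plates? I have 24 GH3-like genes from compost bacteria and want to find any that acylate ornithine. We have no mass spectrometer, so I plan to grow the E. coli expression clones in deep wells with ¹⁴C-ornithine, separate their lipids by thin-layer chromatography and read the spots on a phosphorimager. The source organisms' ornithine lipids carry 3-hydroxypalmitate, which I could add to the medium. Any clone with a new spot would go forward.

Screen lysates first, because active GH3-like enzymes can leave no spot in living E. coli, and fed fatty acids get converted to acyl-CoA. Give each extract, including an empty-vector control, 5–10 mM ATP, 10 mM MgCl₂, 35 µM labelled ornithine and fatty acid sonicated with Triton X-100, in 50 mM Tris at pH 8. Incubate for 30–60 minutes at 30°C, extract, and run your plates.

Give every clone separate palmitate and 3-hydroxypalmitate reactions, since the hydroxy acid can yield a much fainter spot. That preference rests on one enzyme, so compare both lanes.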